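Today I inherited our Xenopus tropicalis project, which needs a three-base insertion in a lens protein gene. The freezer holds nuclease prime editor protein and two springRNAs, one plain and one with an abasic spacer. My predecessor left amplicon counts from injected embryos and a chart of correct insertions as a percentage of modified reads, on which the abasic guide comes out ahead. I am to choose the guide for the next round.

First I need to put unedited reads back into the denominator. Blocking scaffold read-through can improve that chart without producing a single extra correct allele, and in zebrafish embryos the spacer brings no clear gain in exact insertions. What raises them severalfold there is a short homology arm. I will therefore add a pegRNA with an arm of about 13 nt. I cannot assume frogs behave like fish, so I will sequence around ten embryos per guide, one by one, and rank the three by exact reads over total reads.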